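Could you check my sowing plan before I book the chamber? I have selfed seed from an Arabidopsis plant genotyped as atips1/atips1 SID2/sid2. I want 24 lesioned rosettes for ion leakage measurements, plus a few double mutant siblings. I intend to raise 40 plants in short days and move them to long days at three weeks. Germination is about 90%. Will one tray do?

Book more space, because 40 plants will give only about ten with lesions. Although sid2 is usually recessive, one defective copy prevents lesions in atips1, leaving three clean plants for each lesioned one.

1. Size the family for a lesioned fraction of p = 0.25. For about 97.5% confidence, Np − 2√(Np(1−p)) must reach 24. Growing N = 140 plants achieves that, so sow about 160 seeds.
2. Transfer atips1 single mutants alongside them, at the same age and under the same lamps. Late induction reduces lesions, so you need these controls to interpret clean plants.
3. Identify some heterozygotes by PCR and confirm that they stay clean. The evidence for dominance rests on one allele combination and may not extend to stronger induction.
4. Test your counts against both 3:1 and 1:3, and check that lesioned plants have two functional SID2 copies.
5. Choose your double mutants by genotype. Two thirds of the clean siblings should be heterozygotes, so choosing by eye would usually give you the wrong plant.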